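**Handout: What goes into a count**

A spin at 16,000×g pellets most endoplasmic reticulum from permeabilized cells, but leaves small transport vesicles suspended. Their enclosed proteins are then mistaken for proteins that have escaped into the cytosol. A much harder spin brings the vesicles down and corrects the estimate.

Similarly, precipitating vesicles from flavivirus-infected cultures also collects virus, whose RNA inflates the apparent cargo. Moderate heat with an RNA-digesting enzyme removes it, provided that controls get the same treatment and vesicle survival is verified. Both measurements exaggerate membership because they take in a neighbour along with the target.

**Exercise**

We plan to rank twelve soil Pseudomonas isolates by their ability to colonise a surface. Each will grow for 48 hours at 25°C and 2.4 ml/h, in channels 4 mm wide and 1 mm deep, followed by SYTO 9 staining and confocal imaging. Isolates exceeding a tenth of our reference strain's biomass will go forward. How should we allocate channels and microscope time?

**Solution**

The target is attached growth, and the neighbour is the population of planktonic cells and loose aggregates. Like the first spin, this flow is too mild to be trusted to separate them. Poor colonisers will tend to score too high, and one that barely attaches could cross the threshold. Allocating more replicates to borderline isolates won't remove that bias.

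Reserve reference channels for a pilot. Increase their flow gradually, and choose a rate and duration that clear drifting cells and bring biomass to a plateau without ripping established structures. Then schedule this identical flush, in complete medium at 25°C, for every channel.

Book enough microscope time to view the same fields by transmitted light before and after it. Return to 2.4 ml/h, stain with SYTO 9 and propidium iodide, and apply the threshold only to biomass that is retained and viable.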